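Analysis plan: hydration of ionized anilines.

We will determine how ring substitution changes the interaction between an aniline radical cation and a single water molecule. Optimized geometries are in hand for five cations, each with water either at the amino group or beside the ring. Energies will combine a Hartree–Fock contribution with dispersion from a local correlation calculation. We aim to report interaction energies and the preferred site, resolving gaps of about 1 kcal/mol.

Dispersion in these complexes is nearly independent of the reference determinant, whereas the Hartree–Fock interaction energy is not. Our HFLD calculations will therefore treat the two choices separately. Quasi-restricted orbitals (QROs) will supply the restricted determinant needed for dispersion, and unrestricted Hartree–Fock (UHF) will supply the reference energy.

Taking both terms from QROs would risk errors approaching 1 kcal/mol for this class of complex, compared with a few tenths for UHF. Restricted open-shell (ROHF) energies tend to fall between them. The cause is unsettled, and we will assume no direction of error. MP2 will play no part in the choice, because it can rank the references oppositely.

1. We will run UHF on each complex and on both fragments in the basis of the complex, confirming that our script extracts UHF energies and not QRO energies.
2. We will report ΔE_int = E_UHF(complex) − E_UHF(cation) − E_UHF(water) + E_disp(QRO).
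3. We will use TightPNO, TCutPNO = 10⁻⁸ and aug-cc-pVTZ/aug-cc-pVQZ extrapolation, watching for failed virtual orbital localization. The pair natural orbital space will not be extrapolated, as convergence is irregular. NormalPNO with TCutPairs = 10⁻⁵ and def2-TZVP(-f) will serve only for screening, since it could blur our site gaps.
4. We will record ⟨S²⟩ for every complex and isolated cation. Strong contamination will prompt additional QRO and ROHF totals. A deviation above about 0.2 from 0.75 will be our flag, although this threshold is not calibrated.
5. We will compare a representative complex with DLPNO-CCSD(T), giving priority to any for which the references disagree.
6. We will examine the local energy decomposition of that result. A large nondispersive correlation term, as occurs with hemibonding, means HFLD may underbind by several kcal/mol regardless of reference. Affected structures will receive full DLPNO-CCSD(T).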